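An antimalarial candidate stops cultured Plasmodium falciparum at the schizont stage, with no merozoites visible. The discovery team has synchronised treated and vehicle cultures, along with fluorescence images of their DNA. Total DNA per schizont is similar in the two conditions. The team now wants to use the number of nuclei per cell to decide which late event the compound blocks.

Count Giemsa nuclei and Hoechst foci as two separate quantities in the same late cultures. The reason follows from how the spots arise.

Suppose a schizont has N nuclei before its last division. Replication increases their brightness. Segregation then separates the chromosome sets inside each intact envelope, giving up to 2N foci in N nuclei. Only the final division, which accompanies segmentation, gives 2N foci in 2N nuclei. The focus count is thus the same whether that division succeeds or fails, and better resolution cannot distinguish the outcomes.

Now take R = Hoechst foci per schizont ÷ Giemsa nuclei per schizont. Segmented controls should give about one, or the scoring needs attention. Failure of the last division alone should give up to about two.

Bin both counts identically, setting the top bin from mature vehicle controls so that it generally requires that division. Compare treatment with vehicle within each stain.

This reasoning has little direct validation, and crowded nuclei that merge in Giemsa also raise R. Report both counts and image the envelope before assigning the block.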